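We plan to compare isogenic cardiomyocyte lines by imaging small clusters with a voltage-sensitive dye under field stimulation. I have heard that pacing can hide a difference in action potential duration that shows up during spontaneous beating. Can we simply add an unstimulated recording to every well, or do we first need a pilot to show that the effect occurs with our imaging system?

Record the spontaneous beats before switching on the stimulator, and analyse them as fully as the paced ones. You can adopt that now. It is useful whether pacing removes a difference or paced measurements are simply too insensitive to show it.

What you cannot assume is that your lines will show the effect. It is known from patched immature clusters of one background carrying KCNH2 N996I with K897T on the same or opposite allele, whereas pacing does detect the corresponding difference with A561T. Your main experiment will be the check for your system.

Prespecify both durations at 90% repolarisation and correct for two tests. Average at least ten consecutive beats, and compare overlapping cycle lengths if the longer-duration line beats more slowly. An uncalibrated dye gives no absolute voltage, so take-off potential and true upstroke velocity will need patch recordings.

Then pace the same clusters near 1 Hz and report the fraction captured, because faster rates can exclude slow repolarisers. Put both recordings into the protocol from the first plate.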